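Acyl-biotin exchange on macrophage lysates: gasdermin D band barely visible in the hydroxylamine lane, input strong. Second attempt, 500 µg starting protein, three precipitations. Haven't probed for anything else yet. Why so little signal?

My best bet is that you're losing protein over the three precipitations, particularly through pellets that never fully redissolve. Only a fraction of gasdermin D is palmitoylated, so modest losses can erase the band. Reprobe your membrane for calnexin or flotillin. If those are also weak with hydroxylamine, the assay is at fault, whereas strong, hydroxylamine-dependent bands point to the biology.

1. Protein is being lost. An input taken before precipitation won't reveal this, so measure protein again just before the beads. Use chloroform/methanol, air-dry for only two or three minutes, and dissolve completely in 2 to 4% SDS at 37 °C. Start with 1 to 2 mg.

2. There is little palmitoylated protein to find. The reported signal rises with priming and inflammasome activation, so compare resting cells, LPS for three to four hours, and LPS followed by 20 to 30 minutes of nigericin. Harvest before extensive lysis, and check that your antibody detects the 31 kDa N-terminal fragment. Include a thioesterase inhibitor such as palmostatin B at lysis, and omit DTT.

3. The exchange is inefficient. Make hydroxylamine fresh, use about 0.7 M, and confirm pH 7.2 to 7.4, because the hydrochloride is very acidic. Incubate for an hour at room temperature with 1 mM HPDP-biotin. Wash pellets well after blocking, since leftover NEM caps the newly exposed thiols.

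4. Capture or elution is poor. Free biotin reagent competes for streptavidin, so if all three precipitations precede labelling, you need further cleanup afterwards. Dilute SDS to about 0.1% for binding, and keep reducing agents out until elution, since they cleave the HPDP linkage.

Next time, save the pre-bead and unbound fractions, and load the whole eluate beside 1 to 2% input and the control without hydroxylamine. A faint band can be a real result if that control is blank. If recovery stays poor, switch to acyl-RAC, which needs fewer steps, or use alkynyl palmitate labelling with click chemistry.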